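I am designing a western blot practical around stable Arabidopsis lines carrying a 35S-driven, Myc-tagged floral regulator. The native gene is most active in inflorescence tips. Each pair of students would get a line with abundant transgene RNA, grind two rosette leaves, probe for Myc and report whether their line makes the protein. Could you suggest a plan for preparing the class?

Choose the tissue by experiment before you write the handout, since a blank rosette lane could lead students to the wrong answer. In wheat constitutively expressing HA-tagged PLATZ1, expanded seedling leaves make the protein, but the proteasome helps hold it below detection. Shoot apices and young stems, where the native gene works, give a band, possibly through greater stability there. Your regulator need not behave that way, so rehearse with one line.

1. Blot equal total protein from expanded rosette leaves and inflorescence tips. Include both tissues from wild type and a Myc-positive control.
2. If the leaves are blank, make leaf protoplasts from that same line. Give half 50 µM MG132, a proteasome inhibitor, and half DMSO alone, then extract at zero, two and four hours. A band that builds only with MG132 shows that these cells make and degrade the protein.
3. Keep any blank line until it has had both checks.

Give the class rosette leaves if they produce a clear, specific band. If only the tips do, sow early enough for everyone to harvest tips at the same stage.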